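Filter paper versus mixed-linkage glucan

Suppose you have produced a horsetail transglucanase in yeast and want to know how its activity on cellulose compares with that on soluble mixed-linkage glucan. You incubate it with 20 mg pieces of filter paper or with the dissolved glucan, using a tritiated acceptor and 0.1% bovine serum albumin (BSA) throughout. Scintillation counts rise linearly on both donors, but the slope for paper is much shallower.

Titrate BSA into the percent range on both donors, and measure how much enzyme the paper retains, before interpreting those slopes. The reason lies in how counts accumulate.

After correction for background and counting efficiency, each slope is roughly the product of three terms:

slope = surviving enzyme × share able to reach donor chains × transfer rate per enzyme.

In solution, the middle term is near one. On paper it may be far smaller, probably because enzyme adheres to fibres. Dividing the slopes cancels the enzyme supplied but leaves this share in the answer, even when both lines are straight. A routine 0.1% BSA can leave the share low, while about 3% can raise paper activity substantially and hardly affect the soluble reaction.

First, try to change the share. Wet each paper with a fixed 20 µl of mix containing 0, 0.1, 0.5, 1, 3, 5 or 10% (w/v) BSA.

Second, distinguish that change from better enzyme survival by giving the glucan identical concentrations. Survival enters both slopes, so a rise restricted to paper implicates its surface.

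Third, test the prediction that less firmly held enzyme washes out more readily. Incubate enzyme on paper at each concentration overnight, keeping it humid and leaving out acceptor. Elute with buffer for about six hours, assay on glucan, and calculate

recovery = eluate activity / activity of identically processed enzyme never exposed to paper.

Better recovery at higher BSA favours the adsorption explanation without proving it.

Fourth, take the ratio at the lowest concentration that nearly maximises the paper slope, and publish that concentration. A ratio that is still climbing is no measure of preference. Support for 3% is narrow, so trust your own curve.

Finally, consider the last term, which depends on accessibility and temperature. Untreated paper may give only about a tenth of the activity of paper pretreated with 6 M NaOH, so titrate and report both at a stated temperature. Because these influences remain, the improved ratio establishes neither intrinsic specificity nor cellulose's share of the activity in living walls.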